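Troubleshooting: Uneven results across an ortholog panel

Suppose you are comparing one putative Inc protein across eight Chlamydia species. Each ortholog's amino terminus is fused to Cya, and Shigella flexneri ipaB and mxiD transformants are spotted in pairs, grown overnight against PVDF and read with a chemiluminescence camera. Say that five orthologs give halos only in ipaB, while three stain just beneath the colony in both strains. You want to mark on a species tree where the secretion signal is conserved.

**Diagnosis.** The three orthologs are still undecided. Most Inc fusions that give no halo are secreted when tested in liquid culture, so mapping the camera image directly could put false losses on the tree. The five ipaB-only halos stand as positives.

**Remedy.** The essential step is to test all three in liquid in both strains.

1. Confirm that each construct carries about 30 nucleotides of upstream sequence and the first 20 to 40 codons, fused to cya.
2. Grow the constitutive secretor ipaB (SF620) and the nonsecretor mxiD (SF401), carrying each construct, to exponential phase.
3. Separate cells from supernatant. Concentrate the supernatant 25-fold relative to the cell pellet and immunoblot both for Cya.
4. Reprobe for each ortholog. Finding cAMP receptor protein only in the pellet excludes lysis. Finding IpaD in the ipaB supernatant shows that the culture was secreting.
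5. Read each supernatant in light of that ortholog's expression. There is no agreed numerical threshold, but a workable rule is to require a clear share and to disregard a trace from a very abundant fusion.

**If a band is faint.** Run the fusion in liquid again with a known substrate and a cytosolic fusion of similar abundance. Accept it if its release is specific to ipaB and clearly greater than that of the cytosolic fusion. Otherwise reject it, unless the known substrate failed as well, in which case redo the run. Without these comparators, use the fusion's own pellet as the reference.

**If the run is faulty.** Missing expression, a failed control or fusion in the mxiD supernatant leaves the ortholog unresolved. Keep its branch unmarked and repeat.

**Marking the tree.** Write "no signal detected" only where a valid liquid test shows no release, release matching the cytosolic control, or a trace despite very high expression. Give every ortholog with clear ipaB-only release the same mark as the five with halos.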